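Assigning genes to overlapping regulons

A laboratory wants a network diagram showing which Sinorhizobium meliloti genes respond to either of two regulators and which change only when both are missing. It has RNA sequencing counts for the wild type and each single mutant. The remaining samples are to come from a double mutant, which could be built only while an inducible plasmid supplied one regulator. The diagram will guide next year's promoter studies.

Shared targets may vanish from the diagram if those samples are merely uninduced, because leaky expression can still regulate them. Difficult construction does not prove that the plasmid is needed for survival, so first passage without antibiotic or inducer and confirm plasmid loss by PCR. Sequence the parent, intermediate and cured genomes. Test extra mutations by restoring each gene in the cured strain and disrupting it alone in the parent. Then collect RNA from all genotypes without either additive. Reserve depletion, with residual protein measured, for when curing yields no healthy, suppressor-independent clone.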